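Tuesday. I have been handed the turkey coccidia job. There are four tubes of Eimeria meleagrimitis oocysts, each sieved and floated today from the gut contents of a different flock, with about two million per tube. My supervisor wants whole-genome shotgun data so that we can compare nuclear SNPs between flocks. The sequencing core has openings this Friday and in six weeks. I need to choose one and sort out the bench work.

Ordinarily I would extract at once and be pleased with a big yield, but that yield could be nearly all turkey and bacteria. Two million unsporulated oocysts hold only about 0.24 µg, or 1 µg once sporulated. Anything far beyond that should worry me.

Would waiting for sporulation be enough? No, because most of the improvement comes in the following weeks, probably as stray DNA breaks down. Overall, nuclear coverage can climb by a factor of several tens. I needn't fear a flood of mitochondrial reads either, since going from two nuclear genomes to eight keeps pace with the organelles.

So I'll book the later opening. Today the oocysts go into 2% potassium dichromate on a shaker at about 21°C, labelled "Do not freeze." I'll check sporulation on Friday, then wash, bleach, bead-beat and extract at five weeks.

That interval is thinly supported and borrowed from E. tenella. I'll run qPCR on weekly aliquots to see when nuclear copies per nanogram stop rising, and let a shallow pilot set the read order.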